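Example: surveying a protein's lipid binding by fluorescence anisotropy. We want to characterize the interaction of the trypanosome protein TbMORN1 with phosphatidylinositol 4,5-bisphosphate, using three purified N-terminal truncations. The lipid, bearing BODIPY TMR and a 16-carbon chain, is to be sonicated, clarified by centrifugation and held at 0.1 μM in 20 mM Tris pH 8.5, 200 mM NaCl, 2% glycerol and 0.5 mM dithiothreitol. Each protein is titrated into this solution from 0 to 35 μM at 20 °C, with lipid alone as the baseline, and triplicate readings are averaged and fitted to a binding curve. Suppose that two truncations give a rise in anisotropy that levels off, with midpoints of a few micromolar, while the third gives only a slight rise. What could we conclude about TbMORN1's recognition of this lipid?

It helps to follow the probe from the tube to the signal. A long-chain lipid can be lost to the pellet or the vessel walls, and some may remain aggregated after sonication. That makes the nominal 0.1 μM uncertain, but losses alone would barely move a micromolar midpoint, because protein is already in large excess. Aggregates would complicate the baseline and make the fitted affinity an apparent one.

The larger problem is where the remaining probe goes when protein is added. It carries a 16-carbon chain and a hydrophobic dye, and there is no bilayer or detergent to shelter either. Any hydrophobic groove or exposed patch on the protein offers them somewhere to go, and truncation can expose such patches. Anisotropy reports only that the dye tumbles more slowly, so binding through the chain or dye gives the same saturating rise as binding through the headgroup. A few micromolar is an entirely ordinary affinity for that kind of association, so it could account for the whole signal. The lipid-only baseline cannot distinguish the two.

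The third truncation does not settle this either. It could have lost a hydrophobic site, folded or oligomerized differently, or bound the probe while leaving the dye mobile.

You could conclude that two constructs associate with this fluorescent probe, with apparent midpoints of a few micromolar. You could not conclude that TbMORN1 recognizes the PI(4,5)P2 headgroup or binds it in membranes, nor map a recognition site, and I think binding through the hydrophobic portion is the likelier explanation. Test the same dye and chain on an unrelated headgroup, a short-chain PI(4,5)P2 probe, and competition with unlabeled IP3. Then compare binding to liposomes with and without PI(4,5)P2, where the chains are buried. If the chain is responsible, other long-chain probes will bind similarly, while IP3 will not compete and the liposomes will show little binding.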